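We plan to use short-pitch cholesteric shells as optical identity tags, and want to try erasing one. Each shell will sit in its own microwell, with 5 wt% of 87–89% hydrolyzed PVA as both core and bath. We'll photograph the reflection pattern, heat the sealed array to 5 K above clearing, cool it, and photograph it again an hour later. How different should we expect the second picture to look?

Drifting shells would normally confound such a comparison, but the wells keep yours in place. Your erasure, though, works by destroying and remaking the order of a liquid whose surface must stay protected throughout. Resetting the interior can also disturb whatever is adsorbed on it.

Here that is a PVA rich in acetate groups, which possibly penetrate the cleared liquid and are squeezed out again as it orders. That mechanism is unconfirmed, but the second picture will probably show collapsed droplets, which your software might score as a successfully rewritten tag.

With 80–89% hydrolysis at your concentration, shells can come through heating and still pop within seconds of becoming cholesteric again. For a tag that must be cleared, use 5 wt% of 98% (13–23 kg/mol) or 99+% (85–124 kg/mol) PVA in core and bath, dissolved at 90–95 °C. These keep shells whole, at the cost of most or all of the anchoring change just below clearing. The evidence covers a narrow range of mixtures, so film a spare array as it cools and count intact shells. Expect survivors to show irregular fans, with uniform reflection still absent after an hour.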